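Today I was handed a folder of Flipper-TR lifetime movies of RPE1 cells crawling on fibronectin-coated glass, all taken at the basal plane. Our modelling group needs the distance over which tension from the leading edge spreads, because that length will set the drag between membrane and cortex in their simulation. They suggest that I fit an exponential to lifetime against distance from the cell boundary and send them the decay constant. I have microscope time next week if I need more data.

What catches my eye is that these are basal images on glass, with the fit starting at the boundary. There the optical section picks up unattached membrane, whose lifetime is about 0.25 ns longer than that of adhered membrane. This contribution fades within 1–2 µm and needs no actin. An exponential would latch onto it, and I would send the modellers a length that is far too short.

The decline I need is roughly linear and runs for about 10 µm. I will select sectors advancing faster than 0.2 µm/min and profile them at least that far, since 5 µm is still on the slope.

Next week I will image shape-matched cells, preferably on micropatterns, with and without actin arrest (8 µM jasplakinolide, 5 µM latrunculin B, 20 µM Y-27632). Untreated minus arrested lifetime at each distance will give me the actin-dependent profile, whose slope and reach I can report. Until then, I will fit lines with the first 2 µm omitted. Everything stays in nanoseconds until we have an RPE1 tension calibration.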